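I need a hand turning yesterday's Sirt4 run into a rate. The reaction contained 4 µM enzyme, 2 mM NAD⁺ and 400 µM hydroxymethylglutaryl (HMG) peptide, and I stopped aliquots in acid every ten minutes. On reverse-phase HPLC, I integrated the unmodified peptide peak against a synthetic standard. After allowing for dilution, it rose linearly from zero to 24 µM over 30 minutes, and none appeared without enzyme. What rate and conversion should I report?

The peak you integrated is the deacylated peptide itself, and that settles how to treat these data. Sirt4 with an HMG peptide calls for caution when activity is inferred from nicotinamide or NAD⁺, because this substrate sets off extra cofactor hydrolysis, and only around 40% of that turnover may yield product. Any such hydrolysis in your tube adds nothing to the unmodified peptide peak, so you can use your concentrations as they stand.

Fit a straight line to product against time. Your figures give 24/30 = 0.8 µM per minute, and the enzyme-free control leaves nothing to subtract. Dividing by 4 µM enzyme gives 0.2 per minute. Conversion is 24/400, or 6%, so about 376 µM HMG peptide remains. The linear trace and low conversion justify calling this an initial rate.

Report those values with the substrate concentrations and temperature, and reserve the term kcat until you have shown saturation. Do not scale them by a coupling fraction, since that would understate product you have measured directly.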